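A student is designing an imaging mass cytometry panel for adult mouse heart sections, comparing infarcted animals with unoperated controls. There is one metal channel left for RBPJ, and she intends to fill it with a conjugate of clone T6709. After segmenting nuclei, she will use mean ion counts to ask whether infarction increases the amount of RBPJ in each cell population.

**1. The usual approach reads ion counts as protein abundance. What is wrong with that here?**

The counts measure bound antibody. T6709 hardly stains resting mouse heart sections despite the RBPJ in them, then stains strongly after infarction, while total-RBPJ staining shifts little. She could report a large induction where the amount of protein is nearly steady.

**2. Would a more sensitive metal channel solve it?**

She cannot count on that. If the clone binds RBPJ only in its Notch-activated complex, better detection would still leave the rest unseen. A question about abundance calls for a total-RBPJ antibody, such as the rabbit monoclonal from Cell Signaling.

**3. How should she settle the panel?**

Findings are not uniform across labs, so she should test both antibodies on neighbouring sections of her own unoperated hearts, with a no-primary control and knockout tissue if obtainable. She should check nuclear staining again after conjugation, which can alter binding. Unless T6709 also labels resting nuclei clearly and specifically, the channel goes to the total-RBPJ antibody.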